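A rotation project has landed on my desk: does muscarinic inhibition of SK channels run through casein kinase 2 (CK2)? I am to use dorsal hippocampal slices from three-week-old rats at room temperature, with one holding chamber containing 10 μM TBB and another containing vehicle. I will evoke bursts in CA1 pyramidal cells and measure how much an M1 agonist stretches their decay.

First I need to know whether the two chambers give the same starting point. CK2 inhibitors alone stretch EPSP decay by some 20–40%, and TBB slows it even when SK is already blocked. Scaling each baseline to 1 would make that invisible. Since reports from different labs disagree, I will check my own baselines in milliseconds, matching voltage and EPSP amplitude.

If the confidence interval rules out a meaningful difference, I can keep EPSPs and confirm any block with an unrelated inhibitor. If TBB cells are slower, or the interval is wide, a missing response is inconclusive. The agonist can look ineffective in TBB and still halve somatic SK current, or nearly so.

In that event I need perforated-patch voltage clamp in 1 μM TTX and 10 μM XE-991. I will step from −50 to +10 mV for 100 ms and measure the tail on return, before agonist, during agonist and in 100 nM apamin. Subtracting the last from the others isolates SK. I will compare the remaining fraction between chambers and restrict my claim to the soma.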